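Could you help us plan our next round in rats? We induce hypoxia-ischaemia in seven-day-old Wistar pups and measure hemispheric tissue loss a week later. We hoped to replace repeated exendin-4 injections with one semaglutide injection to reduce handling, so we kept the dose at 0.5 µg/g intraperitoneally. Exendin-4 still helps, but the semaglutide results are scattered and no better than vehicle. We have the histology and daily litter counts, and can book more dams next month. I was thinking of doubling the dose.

Start by measuring blood glucose in injured pups on each drug and on vehicle, before injection and 30 minutes, 2 hours and 24 hours afterwards. In newborn mice with this injury, semaglutide can drive glucose down quickly and hold it there for at least a day, at a dose where exendin-4 does not. A brain short of glucose suffers more damage, potentially enough to erase the whole benefit. Doubling the dose could make this worse, and a tolerability test in healthy rats could miss it.

Then proceed in this order.

1. Turn your litter counts into deaths per treatment. If you assigned dead pups maximal damage, show survivors separately as well.
2. Wherever glucose falls, give oral glucose, beginning at 2 mg/g. Repeat the readings and give more if needed, since the drug may outlast one feed.
3. Find each drug's dose separately. Try single semaglutide injections of 0.1, 0.25 and 0.5 µg/g, looking for protection with normal glucose and no extra deaths.
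4. Assay brain cAMP against vehicle 30 minutes after injection. A rise is indirect evidence that the drug engages the brain. Don't rely on subcutaneous dosing as a fix, because it acts more slowly and can still lower glucose.
5. Randomise littermates to vehicle, 0.5 µg/g or your lower dose, each with and without glucose. Protection at 0.5 µg/g plus glucose, relative to vehicle plus glucose, would point to hypoglycaemia as the mask. Changing dose and support together cannot tell you which helped.
6. Follow body temperature once the pups are back with their mother, because drug-induced cooling could inflate any benefit.

The evidence is limited to one mouse strain treated immediately after injury, and even there the explanation is only probable. These amounts are therefore starting points for rats. If your pups' glucose holds steady, turn to drug exposure, treatment timing and statistical power.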